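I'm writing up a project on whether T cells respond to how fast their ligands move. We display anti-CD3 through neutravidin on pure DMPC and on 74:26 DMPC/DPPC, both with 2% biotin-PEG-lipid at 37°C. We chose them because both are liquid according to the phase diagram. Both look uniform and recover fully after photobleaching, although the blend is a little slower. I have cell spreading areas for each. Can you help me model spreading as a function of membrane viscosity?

The natural first move is to regress spreading on diffusion coefficient and call the slope a viscosity effect. That assumes both surfaces are homogeneous. Your blend is only several degrees past melting, where neutravidin attachment can apparently induce gel patches too fine for light microscopy. Slightly slower but complete recovery is just what they would produce, so your cells could be responding to patchiness.

Before modelling, examine both formulations by atomic force microscopy at 37°C. Compare 3 µm views of the uncoated lipid with views after an hour's protein incubation at your cell-assay density. Patches that arise only in the coated blend and reversibly disappear with heat favour gel over aggregation.

Next, add intermediate blends with equal loading on the same support. Convert each bleach radius w and half-time t to D = 0.224w²/t, and find the range where D matches DMPC.

If the blend has domains, viscosity and structure are confounded, and no regression on these two surfaces can separate them. The effect has little evidence behind it so far, so check before discarding anything.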